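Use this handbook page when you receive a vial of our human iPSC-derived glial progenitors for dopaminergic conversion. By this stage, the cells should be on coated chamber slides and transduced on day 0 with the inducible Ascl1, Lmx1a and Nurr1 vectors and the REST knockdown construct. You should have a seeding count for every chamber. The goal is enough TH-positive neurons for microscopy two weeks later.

TH yield depends on matching the medium to the starting cell. Glial progenitors give roughly ten times more in cocktail-free B27/Neurobasal than in the traditional NDiff227 with its cocktail.

1. On day 1, add 2 µg/mL doxycycline to glial medium. Maintain it, because transgene expression requires it.
2. On day 3, change to B27/Neurobasal, since NDiff227 itself limits yield. For trophic support, include 10 ng/mL NT-3, 2 ng/mL GDNF, 0.5 mM dibutyryl-cAMP and 2 µM LM22A-4.
3. Withhold CHIR99021, SB431542, LDN193189, Noggin and valproate. CHIR99021 matters most, as it lowers TH yield here despite helping adult fibroblasts.
4. On day 14, score TH per chamber and among TAU-positive neurons, because TAU alone conceals a poor run.
5. Check Ki67 and GFAP, because unconverted glia continue dividing.
6. Confirm DDC and, in sister cultures near day 21, potassium-evoked dopamine release, because TH alone does not prove identity.
7. For each new line, compare bases with full, CHIR99021-free and no cocktail over independent batches, because the supporting evidence is still sparse.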